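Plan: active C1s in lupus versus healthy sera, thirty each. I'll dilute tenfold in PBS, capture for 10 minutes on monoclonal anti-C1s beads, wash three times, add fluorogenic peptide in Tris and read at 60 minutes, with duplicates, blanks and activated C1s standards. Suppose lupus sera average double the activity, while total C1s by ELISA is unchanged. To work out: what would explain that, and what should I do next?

Let's start with what a peptide cleavage assay is built on, which is purified enzyme in buffer. It assumes that only one protease is present and that its activity reflects the sample as collected. Serum contains related proteases and a cascade that can still fire, so we need to check both assumptions.

Could C1r, MASP1 or MASP2 be counted as C1s? They can cleave some of the same peptides, but here we select with a monoclonal antibody and wash three times before adding substrate. The MASPs would need substantial cross-reactivity or carryover, and MASP2, the closest functional match, is far less abundant than C1s. C1r could come along as C1s's binding partner, but it has narrow specificity and is generally much poorer at cleaving C1s substrates. To explain a doubling, these passengers would have to contribute as much signal as all the healthy activity. That is unlikely, and active C1r would itself indicate C1 activation.

Could activation occur after collection? Lupus immune complexes might keep activating C1 during clotting. With prompt, matched handling and a short capture, we would expect this mainly to affect the size of a disease-related difference, though it limits how literally we read serum values as circulating levels.

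Our likeliest explanation is that a larger fraction of C1s is active in lupus, because immune complexes engage the classical pathway. Total C1s need not change: the ELISA counts zymogen and usually inhibitor-bound enzyme too, so a small active pool can double unnoticed. Next we should confirm the difference in fresh samples, including EDTA plasma with its recovery checked, and measure C4d, C4 and C1s–C1 inhibitor complexes for independent evidence of activation. Functional C1 inhibitor would tell us whether weaker inhibition contributes, and we can then relate activity to anti-dsDNA, nephritis and disease activity.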